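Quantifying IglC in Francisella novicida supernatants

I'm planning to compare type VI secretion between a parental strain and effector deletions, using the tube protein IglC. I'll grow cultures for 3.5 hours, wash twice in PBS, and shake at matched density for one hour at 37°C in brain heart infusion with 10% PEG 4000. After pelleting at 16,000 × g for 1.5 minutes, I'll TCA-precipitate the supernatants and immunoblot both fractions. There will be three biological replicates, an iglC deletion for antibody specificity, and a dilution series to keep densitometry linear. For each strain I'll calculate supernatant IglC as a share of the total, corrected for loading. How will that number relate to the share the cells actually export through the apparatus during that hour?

Let's follow IglC into the supernatant. The washes remove what was released earlier, PEG stimulates assembly of the apparatus, and firing expels tube subunits. Our numerator is that export plus any leakage, multiplied by recovery.

Could PEG or handling burst the cells? Ten percent PEG 4000 is only about 25 mM. Even allowing for its nonideal behaviour, it adds roughly 50–100 mOsm to a medium of several hundred, and it draws water out of cells. Neither that nor a brief spin should rupture many. If roughly 1% lysed, we'd add about one percentage point, which matters for a nearly silent mutant but hardly for a strain exporting 10% or more. The iglC deletion can't reveal this floor, but a sheath mutant that still makes IglC would, including any release in vesicles. A cytoplasmic marker on the same blots would also report lysis.

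Could PEG carry exported IglC into the cell pellet? It readily precipitates large assemblies at this concentration, but IglC is a small, soluble protein of about 23 kDa that doesn't readily remain a tube outside its sheath. We should lose little in 90 seconds.

Then we have recovery. Each millilitre contains 100 mg of PEG, which TCA can bring down as an oily phase. Discarding that phase could lose protein, and loading it would distort the lanes. We should keep it and wash thoroughly with acetone, letting the wash warm if waxy material persists. Adding a known amount of parental lysate to iglC-deletion supernatant checks recovery, which the dilution series alone doesn't do.

With properly washed pellets, we should get a reasonable approximation of the share exported during that hour, and a sound comparison between strains. Precipitation losses will tend to make the absolute number somewhat low, by a similar factor across strains, while leakage should matter only for values near background.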